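Dear Tomas,

A standard set of surface markers is supposed to pick out dendritic cells from mouse tissues. It serves in the small intestine, but in the colon it also admits unusual macrophages and inflates the count. Even a neighbouring setting can contain something that a trusted identifier fails to exclude.

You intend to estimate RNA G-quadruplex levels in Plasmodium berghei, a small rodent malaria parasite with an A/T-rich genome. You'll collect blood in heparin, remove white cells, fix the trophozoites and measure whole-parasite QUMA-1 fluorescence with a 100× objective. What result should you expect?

You too would be relying on an identifier beyond its tested range, where extra targets can pass for the intended one. Your equivalent of those macrophages may be DNA, so I expect staining that exaggerates the RNA present.

My reason is that QUMA-1, though RNA-selective in human cells, gives substantial nuclear, DNase-sensitive signal in fixed P. falciparum, with only some sensitive to RNase. For your species this remains a suspicion. Settle it by incubating stage-matched, permeabilised slides for an hour at 37°C with buffer, DNase (about 0.12 U/µl), or RNases A and T1, using DAPI to check digestion. If I'm right, DNase should dim the nuclei markedly. Attribute to RNA only what survives DNase and disappears with RNase.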